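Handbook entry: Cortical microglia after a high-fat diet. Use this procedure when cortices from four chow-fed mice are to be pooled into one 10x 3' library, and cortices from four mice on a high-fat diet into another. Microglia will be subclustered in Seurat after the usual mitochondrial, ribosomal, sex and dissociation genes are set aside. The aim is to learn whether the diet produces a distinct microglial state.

A quick analysis could mistake a library difference for a diet-induced state. Cmss1 and Cdk8 can run higher across one library's cell types, and our usual lists miss them.

1. After selecting features and before PCA, run `VariableFeatures(obj) <- setdiff(VariableFeatures(obj), c(exclude, "Cmss1", "Cdk8"))`, where `exclude` holds the usual lists. This stops the pair from steering subclusters and needs no prior test.
2. Retain their counts, because the expression may be real.
3. Report neither as a diet effect without replicate libraries, because mice and preparation also differ between the pools.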